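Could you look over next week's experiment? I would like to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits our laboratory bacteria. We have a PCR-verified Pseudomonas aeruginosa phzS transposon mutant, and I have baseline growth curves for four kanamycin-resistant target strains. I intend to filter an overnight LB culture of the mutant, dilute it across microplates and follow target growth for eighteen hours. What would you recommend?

I would change the producer. Despite its position in the pathway, a phzS block may leave hardly any 5MPCA in the supernatant, making sensitive targets look resistant. Experience varies between labs, so analyze your mutant alongside the following preparation.

Use E. coli K-12 with a low- to medium-copy plasmid constitutively expressing phzA-G, phzM and phzS carrying a frameshift at nucleotide 998. A kanamycin marker suits your targets. Grow it overnight in shaken LB at 30 °C, keeping selection to preserve yield. Treat empty-vector, phzA-G-only and intact-pathway controls identically.

Pellet the cells for five minutes at 7,000 × g and pass the liquid through a 0.22 µm filter. Dilute a sample with an equal volume of methanol and verify m/z 239.0815, within 10 ppm, by positive-mode LC-MS.

Strengthen activity with 5 mM dithiothreitol immediately before the assay, adding it to controls too, after checking each target's tolerance. Run well-aerated twofold dilutions from undiluted filtrate downward. Credit any inhibition beyond the matched controls to 5MPCA together with its red derivatives.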